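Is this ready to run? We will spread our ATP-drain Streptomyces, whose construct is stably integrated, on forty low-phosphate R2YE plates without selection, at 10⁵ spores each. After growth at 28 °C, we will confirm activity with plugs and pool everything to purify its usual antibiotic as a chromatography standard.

Most people would worry about losing the construct without selection, but stable integration answers that.

A subtler issue is a system standing in for the experimenter's input, as when a receptor's own tail probably substitutes for a binding partner in AlphaFold 3 models. Heavy plating can likewise induce antibiotics, probably by starvation, and hide an ATP drain by activating the control. Reports conflict, so strain comparisons should start near 10³ spores and check the density effect.

That error requires a comparison, though, and you only want material. The purified molecule is the same whatever prompted its synthesis, and dense plates may even be better for harvesting. Go ahead with all forty at 10⁵, and extract both mycelium and agar.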